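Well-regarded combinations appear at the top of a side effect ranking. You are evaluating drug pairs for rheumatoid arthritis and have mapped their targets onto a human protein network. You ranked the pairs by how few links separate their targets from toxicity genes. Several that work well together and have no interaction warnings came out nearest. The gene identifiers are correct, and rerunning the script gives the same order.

The likely fault is treating proximity as hazard. Among anticancer pairs, synergistic combinations without warnings tend to be nearer than antagonistic, flagged ones to both toxicity and disease genes. Whether this carries over to arthritis is uncertain.

To diagnose it, repeat the calculation with arthritis genes, unrelated sets, and random targets matched for count and degree. If the same pairs are near everything, the ranking is nonspecific. Do not assume that a degree correction repairs it.

To replace the ranking, keep STRING edges above 400 and iterate p ← 0.5Wp + 0.5p₀ until stable. Here W is the normalized adjacency matrix, and p₀ weights a pair's targets equally. Exclude the targets, sort the probabilities, and take genes above the elbow. Apply positive-tailed, preranked enrichment to separate arthritis and toxicity sets of 5–500 genes.

Confirm the fix with rank-sum tests on known pairs. Look for stronger disease enrichment in good combinations and stronger general or liver toxicity enrichment in adverse ones. Cardiotoxicity and neurotoxicity may still run backward. If so, check their overlap with arthritis genes and leave them out of the score.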